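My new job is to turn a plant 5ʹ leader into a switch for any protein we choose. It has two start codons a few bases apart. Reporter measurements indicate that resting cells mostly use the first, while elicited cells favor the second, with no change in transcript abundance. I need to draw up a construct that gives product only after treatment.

I should give the first start a strong Kozak context and also add about 15 nucleotides between the starts, keeping the whole leader. The payload begins at the second start, and the total gap must not be divisible by three.

A frameshift alone does nothing about ribosomes that scan past the first start, and either added change alone may still leak. I need not assume that strengthening this start or replacing the native coding region will destroy induction. Support comes from just one leader, so I will check mock and elicited protein by immunoblot.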